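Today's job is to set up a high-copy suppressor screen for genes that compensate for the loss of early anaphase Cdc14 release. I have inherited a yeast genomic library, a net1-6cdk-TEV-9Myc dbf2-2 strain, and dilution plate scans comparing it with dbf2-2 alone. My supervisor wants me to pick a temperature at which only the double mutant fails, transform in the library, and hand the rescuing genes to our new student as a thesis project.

The TEV-9Myc at the end of that genotype stops me. With this tag, net1-6cdk reportedly aggravates dbf2-2, but without it the allele relieves the temperature sensitivity. We could spend a thesis rescuing a sickness that the phosphosite changes alone never cause. Adding tagged wild-type NET1 would leave the doubt intact, because the tag may do harm only on mutant Net1.

So strain construction comes before the library. I will amplify the substituted region, leaving out the tag, and use it to replace a counterselectable cassette at NET1 in our background, working in a diploid if the disruption slows growth. Full sequencing must show every substitution and the natural stop. After crossing to dbf2-2 and germinating at 23°C, I will spot several doubles with their siblings on both sides of the dbf2-2 growth limit.

If they grow better than dbf2-2, the proposed selection window does not exist and the screen needs redesigning. This reversal is known for one allele, partly from unpublished work, so I will also plate normal and mutant NET1, each tagged and untagged, in dbf2-2.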